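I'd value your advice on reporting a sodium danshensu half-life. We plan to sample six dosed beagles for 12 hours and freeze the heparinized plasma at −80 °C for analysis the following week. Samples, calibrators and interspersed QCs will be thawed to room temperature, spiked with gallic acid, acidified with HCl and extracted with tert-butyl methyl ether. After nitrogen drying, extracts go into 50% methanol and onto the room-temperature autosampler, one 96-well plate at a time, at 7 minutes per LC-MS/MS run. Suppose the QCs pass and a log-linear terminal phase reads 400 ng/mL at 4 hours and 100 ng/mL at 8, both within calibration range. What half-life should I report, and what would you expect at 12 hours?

Danshensu is a catechol, so it can oxidise, and a full plate at 7 minutes per injection leaves the last extract at room temperature for about 11 hours. Could that loss steepen your curve?

For that to happen, the later time points would have to lose a larger fraction than the earlier ones. Losing the same fraction from every sample lowers the line on a log plot without changing its slope. A week at −80 °C is mild storage shared by all the samples, as is the thaw, and acidification slows catechol oxidation during extraction. That leaves the autosampler, where waiting times do differ. But your interspersed QCs wait there too, and any substantial change in the drug to internal standard ratio across the plate would push them out of range. They pass, and a few percent of drift would barely affect a slope based on a fourfold fall. So degradation gives me no reason to doubt this half-life.

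Going from 400 to 100 ng/mL is two halvings in 4 hours, so I would report a terminal half-life of about 2 hours, with an elimination rate constant of about 0.35 per hour. For the final figure, fit each dog's terminal points separately and give the mean and spread for the six.

Another 4 hours on the same line brings two more halvings, so expect about 25 ng/mL at 12 hours.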